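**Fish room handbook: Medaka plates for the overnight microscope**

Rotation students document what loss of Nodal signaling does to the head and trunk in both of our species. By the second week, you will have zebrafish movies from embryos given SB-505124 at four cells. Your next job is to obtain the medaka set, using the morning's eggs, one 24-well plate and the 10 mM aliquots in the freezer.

1. **Start the eggs in plain medium at 28 °C.** Copying last week's early addition is likely to make medaka disintegrate.
2. **Tease them apart, keeping the chorions.** The drug works without their removal.
3. **Confirm the blastula stage in every well before dosing.** This matters most. Stages 10–11 arrive around 6–8 hours after fertilization. Remove slower eggs, because waiting into gastrulation gives Nodal time to act.
4. **Add 0.75 µL of stock per mL and leave it there.** The resulting 7.5 µM suffices for medaka. Siblings get solvent alone to reveal handling damage.
5. **Capture hours 8–45 at 5-minute intervals.** Yolk, oil droplets and filaments mask abnormalities before late segmentation.
6. **Log broken embryos apart from malformed ones.** Only intact embryos can show the expected somite loss, severe nervous system defects and frequent cyclopia.
7. **Correct weak effects through concentration.** An earlier start risks the plate.
8. **Test new strains with a grid of stages and doses.** Support for this recipe is limited to one strain, and it may not be optimal.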